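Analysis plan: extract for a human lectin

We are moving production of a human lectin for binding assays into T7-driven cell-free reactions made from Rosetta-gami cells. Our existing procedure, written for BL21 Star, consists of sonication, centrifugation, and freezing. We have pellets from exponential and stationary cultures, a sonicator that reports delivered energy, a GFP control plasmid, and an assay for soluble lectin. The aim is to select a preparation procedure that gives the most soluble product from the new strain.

Sonication energy and run-off, a warm incubation of clarified lysate, will be chosen together. Run-off can be unnecessary after optimal lysis yet restore activity after excessive lysis. Inheriting the BL21 Star procedure, or testing run-off at only one energy, would miss that dependence.

We will prepare twelve extracts by crossing two harvest phases, three doses, and two finishing treatments. Dose is delivered joules divided by suspension volume. The targets will be 270, 540, and 1,070 J/ml, representing about half, one, and two times the expected optimum.

Pellets will be resuspended in 1.3 ml of buffer per gram. Portions of 1 ml will be sonicated on ice with a 3 mm probe at 50% amplitude, alternating 10-second pulses and rests. Any change of setup will require recalibration. After DTT is added to 3 mM, lysates will be cleared at 12,000 × g for 10 minutes at 4°C and divided. One half will be flash-frozen immediately. The other will spend one hour at 37°C and be centrifuged again before its supernatant is frozen.

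Each extract will be assayed in triplicate at 30°C for 20 hours. Soluble lectin will determine the choice. GFP will serve only as a control, because a treatment that improves GFP expression need not improve the target's.

Within each dose and harvest phase, we will calculate mean yield with run-off divided by mean yield without it. We expect ratios above one at 1,070 J/ml, while those at 540 J/ml may be one or less. The primary test will be the energy-by-run-off interaction in an ANOVA that also includes harvest phase.

We will also compare treated high-dose extract with untreated optimal-dose extract, since recovery may be incomplete. Evidence for the size of the rescue is limited, and replicate reactions do not capture variation between preparations. The best combination will therefore be adopted only after confirmation with an independent culture.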